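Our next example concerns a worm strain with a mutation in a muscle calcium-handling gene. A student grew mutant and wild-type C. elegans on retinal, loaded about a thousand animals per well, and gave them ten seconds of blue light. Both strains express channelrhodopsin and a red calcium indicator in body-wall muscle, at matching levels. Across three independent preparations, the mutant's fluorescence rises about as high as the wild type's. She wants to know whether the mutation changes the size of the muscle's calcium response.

Notice where the channelrhodopsin sits: it is in the muscle itself. Light depolarises the very cell she is imaging, so the response does not depend on a motor neuron releasing acetylcholine.

Why do I check that? When you stimulate the neurons and use muscle calcium to judge release, peak height can fool you. Animals that load or prime vesicles poorly can still reach a normal peak, probably because their muscle has become more excitable. For that experiment, you would keep the light on for about two minutes, scale each trace to its own maximum, and look for an early decline.

Our student has bypassed the synapse, and the size of the muscle response is exactly what she wants to know. She should go ahead with peaks. Subtract the blue-light offset, confirm that worms grown without retinal stay flat, and calculate (peak fluorescence − baseline)/baseline. Then compare strains, treating each preparation as a replicate. Provided the indicator is not saturated, she can report no detectable change at this stimulus, with a confidence interval.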